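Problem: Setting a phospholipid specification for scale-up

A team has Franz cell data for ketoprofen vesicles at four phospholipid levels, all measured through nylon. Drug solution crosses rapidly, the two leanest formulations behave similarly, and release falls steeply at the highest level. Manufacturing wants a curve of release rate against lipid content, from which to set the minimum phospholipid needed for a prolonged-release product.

The steep fall occurs where lipid is highest, and every point comes from one membrane material. Vesicles associating with nylon could produce that shape, slowing apparent release as much as severalfold. The specification would then describe the filter. Rapid solution transfer is no defense: membranes can agree on free drug yet reverse formulation rankings, and interference itself widens the gap from solution.

Resolve this before fitting the curve.

1. Run all four formulations, especially the richest, on nylon and an alternative such as PTFE with the same pore size. Use about six replicates, and include equally concentrated drug in the formulations' solvent.

2. Presoak the membranes in receptor medium. An hour in 50% ethanol can wet hydrophobic PTFE, but aqueous media may not, so confirm wetting.

3. Sample for about eight hours and calculate Q = (CV + vS)/A. Here C is the current concentration, V the receptor volume, v the sample volume, S the sum of earlier concentrations and A the area.

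4. Fit the linear part of Q against the square root of time. Record the slope as rate and the squared horizontal intercept as lag.

5. Cut up every used membrane, sonicate it in ethanol for 15 minutes and assay the ketoprofen.

6. Calculate each donor's rate ratio between membranes, with a confidence interval. Ratios that change with lipid beyond scatter, or a reversed ranking, mean at least one membrane is bending the curve.

7. Reject a membrane with slower release, longer lag and greater retention together. Prefer consistently low retention and short lags. There are no established universal cutoffs.

8. Check the receptor for lipid, because vesicle passage or disruption could make a membrane misleadingly fast.

Build the specification from the accepted membrane's rates. If the fall disappears, these data do not support adding lipid to prolong release. Evidence favoring any one material is narrow, so repeat the comparison when the drug or medium changes, and test skin permeation separately.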